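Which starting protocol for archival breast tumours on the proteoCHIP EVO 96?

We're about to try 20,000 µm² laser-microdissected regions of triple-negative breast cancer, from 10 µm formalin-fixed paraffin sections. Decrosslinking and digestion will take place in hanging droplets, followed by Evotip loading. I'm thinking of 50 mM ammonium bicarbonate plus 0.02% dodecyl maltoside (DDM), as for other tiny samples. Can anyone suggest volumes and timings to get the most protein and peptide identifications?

Before worrying about timings, take out the DDM. It is commonly added to limit adsorption, but with your tissue and format, identifications are highest without it. Your 0.02% already lowers the total, and going up to 0.2% lowers it further. This happens at both 5 and 10 µm thickness, and whether you add it before or after heating. The reason is still unsettled.

Here is the procedure.

1. Switch to 25 mM triethylammonium bicarbonate (TEAB). That is about the best concentration for either buffer, and you can expect around 10% more protein groups and 25% more peptides than with ammonium bicarbonate at the same strength.
2. Make sure the tissue is covered, which 13 µL will do. When collecting directly into the droplets, begin with 15 µL and be done within roughly 40 minutes.
3. Flip the chip over a 96-well plate precooled to −20 °C.
4. Give it 40 minutes on a 90 °C block with the block's lid off, followed by five minutes to cool.
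5. Pipette in 2.5 µL of trypsin/Lys-C at 5–10 ng/µL, also free of DDM, and incubate hanging at 37 °C for an hour.
6. Add 1 µL of 10% formic acid and centrifuge into conditioned Evotips.

Not every lab sees the same benefit from omitting DDM, so confirm it on your blocks. Put at least five matched regions in TEAB alone and five in TEAB with 0.02% DDM through one batch. Run a separate search for each group, and tally protein groups, peptides and your proteins of interest. Use absolute numbers, because DDM nudges up the percentage of membrane and extracellular proteins without necessarily finding more of them.

Make plain TEAB your standard unless DDM delivers a gain you need that exceeds your replicate-to-replicate spread.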